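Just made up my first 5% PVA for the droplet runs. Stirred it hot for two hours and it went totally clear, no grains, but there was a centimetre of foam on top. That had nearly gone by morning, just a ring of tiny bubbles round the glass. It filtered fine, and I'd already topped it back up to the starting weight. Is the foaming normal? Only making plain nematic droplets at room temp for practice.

Yes, that's normal, and your solution is ready to use. PVA is surface active, which is why it stabilizes droplets, and it holds on to stirred-in air for the same reason. A clear, grain-free solution that filters easily is just what you want, and topping up to the starting weight has corrected for evaporation. The ring of tiny bubbles is harmless.

For your runs, use it at room temperature and draw slowly from below the surface. If you're loading a syringe, stand it tip up for a few minutes and push out any air, since trapped bubbles make the flow uneven.

Keep the rest capped and dated. It will usually last a few weeks, but replace it if it turns cloudy or grows strands. Next time, stirring just slowly enough to avoid a deep vortex will give you less foam.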